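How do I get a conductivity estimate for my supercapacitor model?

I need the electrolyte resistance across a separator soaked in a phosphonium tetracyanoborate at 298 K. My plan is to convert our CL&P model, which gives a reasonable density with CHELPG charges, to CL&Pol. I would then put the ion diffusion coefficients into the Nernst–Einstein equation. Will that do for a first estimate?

Change the anion charges first. Once polarized, CHELPG tetracyanoborate can clump together, suppressing diffusion and inflating your resistance roughly four to seven times. Compute atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, average equivalent atoms, keep the total at −1, and insert them before adding Drudes. Scale only cation–anion Lennard-Jones well depths, or diffusion will be far too fast. The evidence is narrow, so check anion–anion contacts, density and diffusion. Then use σ = ne²(D₊ + D₋)/(kT), where n is the ion-pair number density, remembering that this neglects ion correlations.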